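End-capture sequencing is meant to tell us where an RNA was cut. One common version picks up only ends bearing a single phosphate. In Bacillus subtilis lacking RNase J1, hydroxyl ends escape it until some unidentified activity trims them, and the cut then appears two nucleotides from its true position.

Now consider oligothiophenes, dyes used to reveal amyloid in brain sections. They stain plaques in one inherited prion variant, yet can leave the cores unlit in another, possibly because of a different filament fold. The chemistry is unrelated, but both tools are blind to a version of the very thing we want.

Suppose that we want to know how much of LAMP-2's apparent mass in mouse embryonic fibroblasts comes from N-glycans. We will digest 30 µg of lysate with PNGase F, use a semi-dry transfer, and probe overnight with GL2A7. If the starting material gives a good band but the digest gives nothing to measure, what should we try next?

Notice that we have changed the target and kept the detector. Whenever the change touches the feature being recognised, the signal can fall with no loss of material. Our antibody stands where the capture step and the dye stood, and the bare polypeptide may be what it cannot see. We could spend weeks adjusting transfers while the protein sits on the membrane.

GL2A7 can indeed stop detecting mouse LAMP-2 after PNGase F. It may need a glycan, or an asparagine that the enzyme converts to aspartate. Results differ among laboratories, so check yours. Run a mock with the same denaturation and incubation, and probe the digest for LAMP-1 with C54H11. If the mock vanishes too, suspect handling. If it survives and LAMP-1 gives a strong, shifted band, switch to an antibody validated on deglycosylated LAMP-2, and look for a fall from about 100–110 to 40–50 kDa.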